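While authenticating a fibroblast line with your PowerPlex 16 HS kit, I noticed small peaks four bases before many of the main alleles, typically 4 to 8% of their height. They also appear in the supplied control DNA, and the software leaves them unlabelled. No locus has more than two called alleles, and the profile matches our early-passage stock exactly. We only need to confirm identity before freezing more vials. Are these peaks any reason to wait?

No, go ahead and freeze your vials. These are stutter peaks, normal PCR by-products formed when the polymerase slips by one four-base repeat. Heights of 4 to 8% are typical, they appear in the control DNA too, and the software leaves them unlabelled because they fall below its stutter filters.

The exact match to your early-passage stock confirms identity, and nothing you describe suggests a second human cell line. Save the electropherogram and allele table with your freezing records for future comparison. STR profiling does not detect mycoplasma, so test this batch if you haven't recently.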